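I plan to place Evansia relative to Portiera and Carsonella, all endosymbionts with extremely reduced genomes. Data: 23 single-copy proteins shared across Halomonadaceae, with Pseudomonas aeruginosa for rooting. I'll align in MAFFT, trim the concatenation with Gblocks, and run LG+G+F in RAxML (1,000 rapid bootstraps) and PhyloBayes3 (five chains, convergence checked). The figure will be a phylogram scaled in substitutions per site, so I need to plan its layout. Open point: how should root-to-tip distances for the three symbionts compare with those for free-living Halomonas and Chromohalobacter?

Root-to-tip distance on a phylogram is the estimated number of substitutions per site accumulated since the root. All these living taxa have had the same time to evolve, so differences in that distance reflect differences in rate.

Halomonas and Chromohalobacter have large populations, effective purifying selection and well-stocked DNA repair systems. The symbionts pass through a bottleneck in each host generation, have little opportunity for recombination and have lost many repair genes. They therefore accumulate more mutations and fix more mildly harmful ones, while their AT bias drives further amino acid replacement. This affects even conserved proteins like the 23 used here. Gblocks will remove some of the most divergent regions, which shortens the branches but leaves the contrast.

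Those same rates raise the possibility of long-branch attraction. LG+G+F assumes one composition across the tree, so convergent changes could pull the symbionts together or give the wrong order among them, even with high bootstrap support and converged chains. That bears on any claim about which is Evansia's closest relative. For it to change the layout, though, rearranging the symbionts would have to remove their excess distance, and it cannot. Their sequences are highly diverged wherever they attach, so a different order mostly redistributes length between shared and terminal branches. Saturation tends, if anything, to make the longest paths come out too short.

All three symbionts should therefore extend far beyond Halomonas and Chromohalobacter, as a rough estimate by severalfold in root-to-tip distance, with Carsonella probably the longest. Plan a wide panel scaled to the longest symbiont branch, with one scale bar and enough vertical spacing to label the compact cluster of short free-living branches.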